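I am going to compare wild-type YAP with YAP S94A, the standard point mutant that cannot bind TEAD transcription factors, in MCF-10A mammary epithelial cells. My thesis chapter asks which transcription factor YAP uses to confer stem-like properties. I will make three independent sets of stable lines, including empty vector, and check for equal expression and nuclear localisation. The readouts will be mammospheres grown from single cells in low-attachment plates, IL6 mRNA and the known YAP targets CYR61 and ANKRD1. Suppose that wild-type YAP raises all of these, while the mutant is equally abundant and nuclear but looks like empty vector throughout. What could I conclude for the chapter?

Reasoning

A mutant that does nothing could simply be unstable or stuck in the cytoplasm, but your abundance and localisation checks would exclude both, and three independent sets of lines make an integration accident unlikely. Mammosphere counts can be inflated by clumping, although starting from single cells limits that, and clumping would not readily explain the accompanying transcriptional changes. Spheres do also reward survival without attachment, so your term stem-like is suitably cautious.

The harder question is what else the substitution changes. Serine 94 makes hydrogen bonds with TEAD, and replacing it with alanine cripples that interaction. It does not follow that TEAD is the only partner affected. The residue lies in a flexible region of YAP, and such regions often use the same short stretch to bind different proteins. It is also an AMPK phosphorylation site, though losing that inhibitory input would hardly explain an inactive protein. If another factor needs the same surface, the mutant would lose both partners while remaining abundant and nuclear.

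Now consider what each explanation predicts. If TEAD drives everything, S94A loses CYR61, ANKRD1, IL6 and spheres. If TEAD drives CYR61 and ANKRD1 while another partner drives IL6 and spheres, S94A again loses all four. The known targets confirm that TEAD signalling has failed, but cannot connect that failure to stemness. TEAD might also be necessary while a cooperating factor, such as SRF or AP-1, selects the relevant genes.

You could confidently conclude that YAP needs serine 94 to induce spheres and IL6, consistent with TEAD involvement. TEAD remains the leading candidate, but naming it as the responsible factor risks a real misattribution. Before doing so, deplete the TEAD family in your wild-type YAP cells, with a knockdown-resistant TEAD rescue. Loss and restoration of spheres and IL6 would establish a TEAD requirement, whereas their persistence while CYR61 and ANKRD1 fall would point towards another partner.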